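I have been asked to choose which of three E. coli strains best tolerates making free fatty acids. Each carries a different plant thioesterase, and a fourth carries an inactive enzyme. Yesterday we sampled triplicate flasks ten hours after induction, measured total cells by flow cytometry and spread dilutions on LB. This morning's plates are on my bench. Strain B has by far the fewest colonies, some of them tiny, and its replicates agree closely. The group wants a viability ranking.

A colony gets counted only after a surviving cell has resumed dividing and grown into something visible. Cells stressed by fatty acid production can take days to get there, and the wait can differ between thioesterases. Today's number is therefore the final count multiplied by the fraction showing so far. B could be dying, or it could be my best survivor and merely slow. Its replicates would share any delay, so their agreement settles nothing.

I will mark today's colonies and keep every dilution at room temperature, protected from drying, beside blank plates. I will mark newcomers daily, allowing at least five days, and finish when every strain has gone two days running without any. Five days rests on little evidence, so the plates get the last word.

From plates ending with 30–300 colonies, I will calculate CFU/mL as colonies / (mL plated × dilution fraction), then divide by total cells/mL. The inactive control should approach one. I will rank on that fraction and list days to plateau separately.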